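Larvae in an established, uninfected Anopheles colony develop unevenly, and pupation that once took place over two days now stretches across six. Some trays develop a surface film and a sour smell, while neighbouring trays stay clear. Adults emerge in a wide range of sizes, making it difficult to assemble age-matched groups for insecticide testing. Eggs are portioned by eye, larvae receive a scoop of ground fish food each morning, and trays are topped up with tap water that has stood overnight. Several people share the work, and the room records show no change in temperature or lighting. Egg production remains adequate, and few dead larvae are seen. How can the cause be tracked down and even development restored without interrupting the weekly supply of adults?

The likeliest cause is a mismatch between larval numbers and food. Portioning eggs by eye while giving a fixed scoop leaves crowded trays underfed, producing slow larvae and small adults, while sparse trays accumulate food and turn sour. Differences in how people fill the scoop add to the spread.

Start by counting first instars hatched within the same 24 hours, using about 200 to 250 per litre in water 1 to 2 cm deep. Weigh finely sieved food into daily portions. A reasonable starting point per 250 larvae is 10 to 20 mg daily for the youngest, rising to 75 to 125 mg for fourth instars, split into two feeds. Reduce it if food remains the next morning, and move larvae from any sour tray into clean water.

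To confirm the cause without risking supply, convert a third of the new trays and keep the rest as usual, interspersed on the shelves. Record who fed each tray, film, daily pupation and a sample of wing lengths. Have everyone weigh their usual scoop too, which may expose the problem in minutes. If the counted trays pupate mostly within two or three days, convert the rest.

If they still vary, try a fresh bag of food and thoroughly washed, rinsed trays, since stale food and carried-over biofilm are the next suspects. Then compare tap water with conditioned or reconstituted purified water, because standing overnight does not remove chloramine. Check water temperatures on different shelves as well, as room records can miss local gradients. Should none of this help, have slow larvae examined for microsporidia and restart from clean eggs if needed.

Meanwhile, set up a few extra trays, pick pupae daily and cage adults by emergence date. That will supply three- to five-day-old females for testing. Keep visibly stunted batches out of assays because size affects susceptibility, but let both early and late pupae contribute to the breeding colony.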